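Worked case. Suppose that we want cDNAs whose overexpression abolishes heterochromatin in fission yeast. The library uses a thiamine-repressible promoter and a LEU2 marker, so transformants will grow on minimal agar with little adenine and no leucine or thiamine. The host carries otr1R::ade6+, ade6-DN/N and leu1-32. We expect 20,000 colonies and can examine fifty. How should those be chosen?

Any visual rule needs a picture of success, and a picture borrowed from another strain or medium may be wrong. Background helps to set how far an indicator moves when its target is eliminated, and interference with other processes may move it farther.

In this screen, the obvious rule is to take white colonies. That could lose cDNAs that erase heterochromatin and favour those that upset pigment production, chaperones or transcription. Why defects in the last two give extra whiteness is unknown.

The reason for doubt is the host's ade6 allele. A clr4∆ strain, devoid of H3K9 methylation, is close to white with ade6-m210 but can remain distinctly pink with ade6-DN/N. Laboratories have had mixed results, and the shade on this minimal agar must be found by trial.

We therefore transform the host and its clr4∆ derivative with empty vector and grow them beside the library, on the same agar for the same time. We choose fifty colonies matching clr4∆. If that control is pink, we take pinks and leave the near-whites. After restreaking, we accept a cDNA only if ChIP shows H3K9me2 at background at both dg and tlh.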